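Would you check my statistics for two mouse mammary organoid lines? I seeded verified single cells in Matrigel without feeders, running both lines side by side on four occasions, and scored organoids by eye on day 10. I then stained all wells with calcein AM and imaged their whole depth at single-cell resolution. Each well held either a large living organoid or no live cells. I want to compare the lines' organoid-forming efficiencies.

You can use your counts as they stand. Scoring by eye goes wrong when one line leaves small living clones in wells that appear vacant. In that case, you would replate every well into a colony assay to avoid mistaking limited growth for a shortage of progenitors. Your staining found no live cells in the negative wells, so there are no hidden clones for replating to recover.

For each line in each run, divide the wells containing an organoid by the wells verified to have received one cell. Keep wells whose cell died in the denominator. Subtract one line's efficiency from the other's within each run, then report the mean difference with a 95% confidence interval. With four paired runs, that interval is the mean plus or minus 3.18 times the standard error of the differences. Plot all four pairs so readers can judge consistency.

Call the result organoid-forming efficiency under your culture conditions. If organoid sizes differ between the lines, present those distributions as a separate finding.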